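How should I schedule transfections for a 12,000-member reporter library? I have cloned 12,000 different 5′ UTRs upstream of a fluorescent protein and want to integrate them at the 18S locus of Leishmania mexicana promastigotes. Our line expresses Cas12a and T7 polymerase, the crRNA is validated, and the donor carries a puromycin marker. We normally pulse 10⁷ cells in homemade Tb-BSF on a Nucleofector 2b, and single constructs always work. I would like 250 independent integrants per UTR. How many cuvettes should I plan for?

Plan for three, but switch to the Lonza Basic Parasite Nucleofector kit and load ten times as many cells.

You need 12,000 × 250 = 3 million transfectants. Even with Cas12a cutting, Tb-BSF gives only around one per 1,400–2,000 cells, so your routine would take roughly 500 cuvettes. Cutting is worth about 25-fold, and the kit adds roughly another 20-fold on the same instrument and program. Together they give about one transfectant per 70–100 cells.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). At 10⁸ cells and 1%, that is three. Order six reactions to allow for a pilot and shortfalls.
2. For each cuvette, combine 10 µg of linearized donor and 10 µg of 18S crRNA template in 20 µL of water, and heat-sterilize. Extending the homology arms beyond about 60 nucleotides is unlikely to help.
3. Harvest 10⁸ cells (20 mL at 5×10⁶/mL), wash once in Tb-BSF, and resuspend in 100 µL of kit reagent.
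4. Add the DNA and pulse the 120 µL once with X-001 in the kit's own cuvette. Adopt the reagent, cuvette and volume together, since nobody can yet say how much each contributes.
5. Recover in 20–50 mL of medium per cuvette. After six hours, add puromycin to 40 µg/mL, keeping up selection for Cas12a.
6. Subculture at 10⁷/mL, always transferring more than 3 million viable transfectants.

The size of the kit's advantage rests on limited evidence, so try one cuvette first. Plate a limiting dilution under selection before the cells grow appreciably, and calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well. Recalculate your cuvette number from that value. Repeat the measurement on the real pool, and sequence the pool alongside the plasmid library to check representation.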